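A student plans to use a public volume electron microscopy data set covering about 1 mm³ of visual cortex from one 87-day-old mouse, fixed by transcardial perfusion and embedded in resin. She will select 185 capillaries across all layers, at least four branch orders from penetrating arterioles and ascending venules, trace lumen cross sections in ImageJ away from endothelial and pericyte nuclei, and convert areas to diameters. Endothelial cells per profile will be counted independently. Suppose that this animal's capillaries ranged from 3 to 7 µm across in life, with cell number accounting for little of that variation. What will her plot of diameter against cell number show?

I need to work out whether the living spread of diameters survives into resin. The anaesthetic may dilate vessels, and the flush removes blood and replaces arterial pressure with pump pressure. Too little pressure could leave lumens narrowed or collapsed. However, capillaries are supported by basement membrane and surrounding tissue, and she is sampling beyond the most contractile branches. Serious collapse would also show as slits or folded walls, and a specimen chosen for imaging on this scale is unlikely to be badly perfused.

Next I consider the chemistry. Aldehydes and their buffer shift water as well as fixing protein, which can swell astrocyte endfeet. Osmium and other metal stains stiffen tissue and can alter its volume, while dehydration and resin curing shrink it. These effects should mostly rescale the vessels together. With linear shrinkage of roughly 10 to 20%, a range of 3 to 7 µm becomes about 2.7 to 6.3 or 2.4 to 5.6 µm. To erase the spread, the widest vessels would have to lose more than half their diameter while the narrowest lost nothing. To create a strong relationship, shrinkage would have to depend heavily on cell number. I see no good reason for either, and the junctions used to count cells stay in place.

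That leaves cutting and tracing. Resin supports the lumen, and knife compression should affect all groups alike. A view tilted by 30 degrees adds only about 7% to equivalent diameter, which is small against a more than twofold range.

So I expect her plot to show broad, heavily overlapping columns of points, mostly at one and two cells, with perhaps a modest upward trend. Cell number will explain little of the variance, as it did in life. The absolute diameters will probably run somewhat small, so she should report them as fixed-tissue measurements.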